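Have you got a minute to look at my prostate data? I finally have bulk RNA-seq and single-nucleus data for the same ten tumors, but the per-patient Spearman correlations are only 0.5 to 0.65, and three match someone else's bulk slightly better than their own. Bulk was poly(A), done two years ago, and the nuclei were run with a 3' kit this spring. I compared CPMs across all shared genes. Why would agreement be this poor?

Those correlations are about normal for nuclei against poly(A) bulk, so the comparison is probably at fault rather than your data. I'd consider three causes, in this order.

- Platform bias dominates CPMs. Nuclei overrepresent long, intron-rich transcripts, while bulk measures mostly mature mRNA, and its counts scale with transcript length. Keep genes expressed in both, drop mitochondrial and ribosomal protein genes, MALAT1 and NEAT1, take log2 CPM, and center each gene within each platform. Then correlate the 1,000 to 2,000 genes that vary most between patients in both.
- The pieces may differ. Prostate cancer is multifocal and mixed with benign glands and stroma, so compare histology, ERG status, and basal and smooth muscle markers. If composition differs, focus on tumor epithelial genes.
- A swap is possible, but narrow wrong matches are weak evidence, since all-gene correlations barely distinguish patients.

Do the centering first. The coefficients may fall, which is fine, because what matters is whether each patient's own bulk now ranks clearly first. For any that still mismatch, especially reciprocally, compare SNPs from the BAMs with NGSCheckMate. Matching genotypes point to sampling or degraded bulk RNA, so check its RIN and gene body coverage. If you need closer agreement, take bulk and nuclei from alternating sections of one block.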